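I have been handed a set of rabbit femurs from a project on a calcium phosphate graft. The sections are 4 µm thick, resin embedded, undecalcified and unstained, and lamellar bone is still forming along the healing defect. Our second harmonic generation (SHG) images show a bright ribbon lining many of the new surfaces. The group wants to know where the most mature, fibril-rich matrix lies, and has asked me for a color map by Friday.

My first thought is to color by intensity, but that would probably rank the tissue backwards. In sections like these, deep unmineralized osteoid should outshine mature bone despite having far fewer fibrils. Its collagen molecules seem ordered enough to generate SHG, while mineral may dim the bone. That ribbon could be some of the youngest matrix present.

So I need a backscattered electron map of each section I imaged. The next section will not do for a band only about 8 µm wide. I will register the pairs on osteocyte lacunae, avoiding the outer edges because osteoid can be invisible in backscatter. A bordering band with SHG but little or no mineral gets provisionally labeled deep osteoid. Between rotating crossed polarizers, it should show birefringent bands continuous with the lamellae.

I will color the map by those labels, and any claim about fibril content will wait for transmission electron microscopy. Evidence for this brightness ordering is thin, so I must check it in each rabbit, and I will not extend it to woven bone around the graft.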